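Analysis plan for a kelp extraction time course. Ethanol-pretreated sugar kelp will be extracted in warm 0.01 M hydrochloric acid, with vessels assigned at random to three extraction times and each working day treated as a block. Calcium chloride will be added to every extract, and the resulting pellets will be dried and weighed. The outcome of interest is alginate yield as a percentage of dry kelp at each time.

Analyse washed and unwashed pellets and their supernatants for fucose and both uronic acids, hydrolysing a known alginate alongside to estimate recovery. Such crude pellets measure roughly 5% mannuronic acid or less, below their fucose, and some alginate precipitates only with ethanol. If washed pellets remain alginate-poor or alginate stays dissolved, first try summing yields calculated from recovery-corrected uronic acids in the calcium and ethanol precipitates. The report can safely say that weight likely exaggerates yield, but claiming a twentyfold error would go too far. Pending analysis, we will report "CaCl₂-precipitated solids".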